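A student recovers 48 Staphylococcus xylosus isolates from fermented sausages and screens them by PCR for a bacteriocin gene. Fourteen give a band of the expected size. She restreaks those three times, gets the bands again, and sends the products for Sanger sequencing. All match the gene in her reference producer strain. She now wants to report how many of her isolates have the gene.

**What do the matching sequences establish?**

They identify the amplified DNA, but not its owner. Template a thousand to millions of times below carrier levels can match perfectly.

**Does restreaking settle ownership?**

No. Traces can stay detectable through five single-colony passages.

**What should she do before counting?**

She should find the gene in each genome sequence, or measure it by qPCR against single-copy *tuf*, using quantified standards. Roughly one or more copies per genome supports carriage. As a guide, 0.001 or less is trace, and intermediate values require testing several colonies.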